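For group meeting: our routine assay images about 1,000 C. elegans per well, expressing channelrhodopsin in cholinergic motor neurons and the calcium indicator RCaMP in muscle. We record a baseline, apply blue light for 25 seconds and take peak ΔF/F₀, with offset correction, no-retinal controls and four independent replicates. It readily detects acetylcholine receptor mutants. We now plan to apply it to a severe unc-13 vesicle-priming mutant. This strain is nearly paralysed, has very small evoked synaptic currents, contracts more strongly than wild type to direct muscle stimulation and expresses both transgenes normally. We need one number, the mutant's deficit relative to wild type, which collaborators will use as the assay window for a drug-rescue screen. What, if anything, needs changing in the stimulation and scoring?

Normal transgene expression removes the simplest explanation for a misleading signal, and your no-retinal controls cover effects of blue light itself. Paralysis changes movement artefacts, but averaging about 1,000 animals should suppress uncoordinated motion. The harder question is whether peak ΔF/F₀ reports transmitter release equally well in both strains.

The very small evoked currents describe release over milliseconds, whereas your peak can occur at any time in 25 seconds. Residual release has all that time to act on muscle that you already know is unusually responsive, so the peak could be normal despite the defect. Detecting receptor mutants is no guarantee, because they lack that strong response to transmitter. The useful question is which part of the trace depends more on vesicle supply than on muscle sensitivity. Sensitivity can boost both onset and peak, but it cannot keep a terminal releasing through a long stimulus.

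That makes endurance worth testing, without proving that it will differ. The actual pattern is empirical knowledge, drawn from only a few alleles, and does not follow from your strain's description. Severe priming mutants tend to match the wild-type peak and then lose their signal earlier, a difference that develops mostly after your 25 seconds have ended.

I would therefore extend the blue light to about 120 seconds and replace peak amplitude with a fatigue index, the mean response from 90 to 120 seconds divided by that well's peak. Compare full traces from both strains once, to confirm that the mutant falls below wild type and to settle the scoring interval. Then measure the difference in that index in fresh replicates and give it to your collaborators. Rescue should make the mutant's response last longer.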